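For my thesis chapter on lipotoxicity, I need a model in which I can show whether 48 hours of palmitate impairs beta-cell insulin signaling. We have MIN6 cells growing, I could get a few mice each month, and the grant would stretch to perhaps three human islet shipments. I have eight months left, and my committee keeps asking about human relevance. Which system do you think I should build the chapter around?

I'd build the chapter around MIN6 cells and use the three human shipments to confirm the central result. MIN6 will give you the replicates and mechanism within eight months, whereas three variable donors can support a finding but hardly carry a chapter.

Start with 0.4 mM palmitate complexed to 1% fatty-acid-free BSA for 48 hours, against matched BSA and solvent. Measure viability alongside, and drop to 0.25 mM if much of the culture dies. Then stimulate with 10 and 100 nM insulin for 10 minutes and blot for phospho-Akt Ser473 and total Akt.

The main trap is that beta cells stimulate themselves, and palmitate changes how much insulin they release. Wash and rest them for two hours in serum-free buffer with 2.8 mM glucose, refreshing it before stimulation. Report basal and stimulated values separately, since a raised baseline can masquerade as resistance. Because 100 nM insulin also activates IGF-1 receptors, give more weight to the lower dose.

Arrange human islet access now, aiming to fix the protocol by month three and finish shipments by month six. Run just four conditions per donor, with and without palmitate and insulin, and describe the results as whole-islet responses. Shipped human islets can already be insulin resistant, even from non-diabetic donors, leaving little for palmitate to impair. This varies between labs, so confirm that the first shipment's BSA controls respond before committing the other two. Use the mice to rehearse islet handling, and make them your main system if MIN6 shows no reproducible insulin response after six weeks.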